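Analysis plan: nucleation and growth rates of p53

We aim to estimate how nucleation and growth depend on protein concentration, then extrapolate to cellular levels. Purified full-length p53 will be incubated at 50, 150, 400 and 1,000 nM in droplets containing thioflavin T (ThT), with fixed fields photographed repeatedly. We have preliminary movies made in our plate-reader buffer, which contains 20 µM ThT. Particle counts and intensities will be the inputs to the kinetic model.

The preliminary movies will not be fitted. ThT present during assembly can inhibit dilute p53 aggregation at just 10 µM, so the rates could describe an inhibited reaction. No correction factor is established.

New movies will start from 1 µM ThT at every protein concentration. Because support for this value is narrow, we will first incubate the lowest measurably aggregating protein concentration with 0, 0.5, 1, 5 and 10 µM dye. All reactions will be adjusted to equal ThT at the endpoint, so that brighter staining cannot conceal inhibition. We will adopt the lowest level that allows live detection and matches the dye-free reaction in counts, areas and intensities.

A pilot lasting up to 72 hours will set the duration. Particles will be located in averaged, bandpass-filtered images and scored by summing (I − B)/B over their pixels, where I is pixel intensity and B is background.

Fluorescence will be calibrated against aggregated protein, calculated as initial minus measured soluble concentration. Particles below the solubility limit may be soluble oligomers and will be excluded from the fit.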